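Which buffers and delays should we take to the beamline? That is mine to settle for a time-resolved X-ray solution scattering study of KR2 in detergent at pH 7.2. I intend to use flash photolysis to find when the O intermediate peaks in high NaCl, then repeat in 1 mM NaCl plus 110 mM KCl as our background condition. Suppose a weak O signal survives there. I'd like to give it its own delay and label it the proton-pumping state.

That label would assume that KCl does nothing. Yet in just this sort of sample, 110 mM KCl makes a small O signal appear where 1 mM NaCl alone leaves almost none. I could spend beam time on something that depends on the substitute salt and credit it to protons. Using it as background could also subtract some of the state we want.

The effect isn't consistent from lab to lab, so our batch needs checking first. I'll prepare KR2 in 1 mM NaCl and 50 mM Tris-HCl at pH 7.2, with and without 110 mM KCl, holding protein concentration and flash energy constant. The difference between the time courses will show how much signal depends on KCl at each candidate delay. It won't separate potassium itself from a general salt effect, since the ionic strengths differ.

Even a vanished O wouldn't demonstrate proton pumping. Naming the ion takes transport data, such as whole-cell voltage clamp of membrane-targeted eKR2.

I'll add the potassium-free condition, choose delays from the measured traces, and label each dataset by its buffer.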